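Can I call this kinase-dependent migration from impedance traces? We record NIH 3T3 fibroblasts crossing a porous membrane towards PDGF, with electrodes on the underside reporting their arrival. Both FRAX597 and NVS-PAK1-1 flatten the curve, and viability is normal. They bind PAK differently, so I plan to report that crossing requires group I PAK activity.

Traces like these can arise when inhibited PAK keeps binding Rac and its partners. In fibroblasts it appears to accumulate as a scaffold, driving excess PI3K signalling that may drown out the attractant. Both drugs would share that on-target gain of function.

Labs disagree on this, and phospho-AKT actually falls in some cancer lines, so check your cells first. At your dose and timing, compare drug with vehicle for phospho-AKT/total AKT, cortactin rings (at least 100 cells per replicate) and spreading, which itself affects impedance.

Whatever you see, run vehicle, PAK inhibitor, 10 µM LY294002 and both, pretreating for an hour, each with and without the gradient. Verify that the combination suppresses any excess signalling while PAK stays inhibited.

If gradient-driven crossing recovers to the LY294002-only level, it can proceed without PAK catalysis under those conditions. A remaining deficit supports a requirement without proving it. If LY294002 alone abolishes crossing, the test is uninformative. The evidence for rescue concerns persistence in one fibroblast system with this imperfectly selective drug, so track individual cells too.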